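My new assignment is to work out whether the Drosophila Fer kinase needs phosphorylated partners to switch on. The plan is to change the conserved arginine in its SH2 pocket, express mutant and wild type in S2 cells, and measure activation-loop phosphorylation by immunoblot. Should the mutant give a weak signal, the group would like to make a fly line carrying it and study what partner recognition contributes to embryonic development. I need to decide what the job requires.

A kinase activity readout reflects everything a mutation does to the enzyme, including effects outside the site I meant to change. That matters in this family, because the human Fes SH2 domain both binds phosphotyrosine and supports catalysis by contacting the kinase domain.

The Fes pocket mutant R483M loses binding and activity, and its isolated SH2 domain shows shifted amide signals at two contact residues, G463 and E469, even with the pocket empty. It remains open whether the activity is lost through the contact or through binding. The shifts are known for that human domain, so I can't assume them in the fly protein. Still, a weak band alone won't tell me that Fer needs a partner.

I'll start by making both fly SH2 domains with ¹⁵N labelling and acquiring ligand-free ¹H-¹⁵N HSQC spectra under identical conditions. After assigning the peaks, I'll compare each residue and colour the differences on a model of active Fer based on Fes. Changes on the kinase-facing side would show that the mutation is felt there, without telling me whether it does harm.

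The decisive work is therefore enzymatic. I need purified wild type, the pocket mutant and an interface mutant modelled on Fes G463V, whose binding I'll verify. All three must be at the same concentration and the same level of activation-loop phosphorylation. I'll measure initial rates on a short unprimed peptide, first with no ligand and then with a separate, non-substrate phosphopeptide that binds the SH2 domain.

A pocket mutant that is slow before I add ligand would indicate trouble unrelated to binding, and I would try another replacement in the pocket first. I'll commission the fly line with a variant that fails to bind yet has a normal ligand-free rate in an assay that exposes the interface mutant.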